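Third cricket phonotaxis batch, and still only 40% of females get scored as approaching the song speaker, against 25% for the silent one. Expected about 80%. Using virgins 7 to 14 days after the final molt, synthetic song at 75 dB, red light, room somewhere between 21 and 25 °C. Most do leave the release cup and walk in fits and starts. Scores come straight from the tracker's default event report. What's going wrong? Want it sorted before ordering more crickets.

My best bet is the scoring. Crickets normally approach in short runs, and a default report may treat each as a separate event, missing approaches that include pauses. Watch 20 existing videos and score whether each female gets within about 10 cm of either speaker within five minutes. Around 80% for song points to the first cause below, while 40% points to the others.

1. The tracker is splitting or dropping approaches. If it defines events by speed, even the last run may end as she slows, just short of the speaker zone, so look at the track a second or so either side of a few events. Rescore all three batches from raw coordinates, using the first speaker zone reached, with no speed or bout-length requirement. Check that tracking holds near the speakers.

2. The song doesn't match the temperature. Preferred pulse rate shifts with temperature, and 21 to 25 °C is enough to matter. Hold the room within a degree, and match pulse rate to that temperature and carrier frequency to your species.

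3. The sound field is misleading, especially if females wander or follow walls. Confirm 75 dB at the release point at cricket height, damp echoes with foam, and swap speaker sides between trials.

4. The females are poorly motivated. Their age is reasonable, but house them out of earshot of males for several days.

If hand scores are also low, try ten remaining females with natural song recorded at your test temperature. A good response implicates the synthetic song. Hold the order until then, as you may already have usable data.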